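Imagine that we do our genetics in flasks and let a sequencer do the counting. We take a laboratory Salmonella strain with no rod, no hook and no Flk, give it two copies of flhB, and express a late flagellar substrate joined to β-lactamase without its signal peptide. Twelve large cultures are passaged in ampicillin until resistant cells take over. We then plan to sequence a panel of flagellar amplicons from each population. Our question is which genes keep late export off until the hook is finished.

Now, what does the ampicillin actually demand? It demands enzyme in the periplasm, by any road. The spare flhB hides the easy mutants, so rare roads become prominent. Something like half of the mutants can be prl alleles of secY, which let Sec carry your perfectly normal reporter. Your panel cannot see them. That fraction is loosely established, and competition in a flask can shift it.

So streak out clones from every flask, knock out fliP, and retest. Whenever a clone still grows, read its secY sequence and check whether the reporter has acquired a signal peptide.

For clones that become sensitive, look at fliQ, fliP and fliR in the original isolate. Then remove fliK and, separately, put flk back. If the cause is a partly damaged export pore, each change should shut late export off.

Why would a cell need the ruler when it has nothing to measure? We think FliK lingers in the poor pore long enough to flip FlhB, though that is an inference. Needing FliK does not prove that a structure exists.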